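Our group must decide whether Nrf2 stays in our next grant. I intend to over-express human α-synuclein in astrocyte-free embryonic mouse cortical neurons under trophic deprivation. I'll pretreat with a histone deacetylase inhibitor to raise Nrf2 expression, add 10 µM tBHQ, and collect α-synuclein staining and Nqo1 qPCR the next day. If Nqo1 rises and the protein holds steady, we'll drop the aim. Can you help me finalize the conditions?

That rule would discard a sound aim. After de-repression with trichostatin A (TSA), tBHQ is reported to induce Nrf2 targets, yet at your dose it leaves over-expressed α-synuclein without a detectable decrease. CDDO-TFEA after TSA does decrease it, and does so through Nrf2. A rise in Nqo1 therefore doesn't show that you have tested the pathway adequately.

Use TSA as your inhibitor, at 1 µM for 8 hours, and make the deciding arm a subsequent 24 hours with 250 nM CDDO-TFEA. You can keep tBHQ for comparison. Add vehicle, each drug by itself and Nrf2-knockout cultures.

Check de-repression separately by measuring Nrf2 mRNA after 16 hours of TSA. Extend your qPCR to Hmox1 and the stress gene Jun, and score survival in every arm. tBHQ kills neurons at your concentration, and although short exposure to this CDDO-TFEA dose alone does not, its safety with TSA needs confirming.

Keep Nrf2 in the grant if the CDDO-TFEA arm lowers α-synuclein in healthy neurons and the knockout abolishes the effect.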